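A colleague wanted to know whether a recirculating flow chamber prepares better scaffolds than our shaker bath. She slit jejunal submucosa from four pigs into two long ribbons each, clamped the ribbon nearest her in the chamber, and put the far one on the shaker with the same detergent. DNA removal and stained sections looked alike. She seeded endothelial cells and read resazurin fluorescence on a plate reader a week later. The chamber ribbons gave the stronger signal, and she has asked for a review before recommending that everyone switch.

The recommendation should wait, because processing method coincides with the side of the sheet. Jejunal submucosa has a smooth region and a wrinkled region running alongside each other, and cutting long ribbons can separate them. After a week, endothelial viability can be tens of percentage points higher on smooth tissue, enough to make the poorer process look better. Matching DNA and histology do not exclude this, and more pigs cut the same way would repeat the bias. These readings cannot support even a tentative ranking.

She should look at any offcuts or photographs to see what each ribbon contained, then repeat the work as follows.

1. Remove the serosa and photograph both regions. Identify them by their surface, since position relative to the mesentery is not an established guide.
2. Separate them at the boundary, and record thickness and native DNA to back up the labels. Wrinkled tissue tends to be thicker.
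3. Randomly allocate pieces of each region from every pig to both chamber and shaker. If the clamps need a larger sheet, cut across the gut so that it includes both regions, and sample them separately afterward.
4. Follow the cultures for seven days or more, because an early lead may reverse.
5. Calculate chamber minus shaker for each pig within each region. Give the mean and confidence interval with pigs as replicates, and combine the regions only if their differences agree.
6. If she tests mechanics, keep each region and loading direction separate, because processing may affect them differently.

Finally, she should confirm that the ranking holds across pigs and matches cell spreading. The evidence for the regional effect comes from one laboratory and its cause is unknown, so there is no correction she can apply to her fluorescence values. Comparing smooth with wrinkled pieces from the shaker will show its size in her assay.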